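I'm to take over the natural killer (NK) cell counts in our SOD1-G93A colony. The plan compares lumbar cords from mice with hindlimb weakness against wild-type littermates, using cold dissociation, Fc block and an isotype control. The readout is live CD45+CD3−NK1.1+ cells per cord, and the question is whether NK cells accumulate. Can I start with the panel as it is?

Only one stain here says which kind of leukocyte I have, and I'd be trusting it in degenerating tissue. Lineages share more markers than their labels suggest, and unrecognised carriers swell the count. At zebrafish tail wounds, a supposed macrophage reporter also lights up some neutrophils, which get tallied as macrophages.

What else could pass my gate? Microglia and macrophages are CD45+ and CD3−. If disease gives them NK1.1, I could report recruitment that never occurred.

In this model they can carry it, and microglial upregulation of its gene, Klrb1c, suggests real expression, which my isotype wouldn't flag. A bigger gate wouldn't even prove more innate lymphoid cells. Other labs do report NK infiltration, so I must check our mice. I'll add CX3CR1 and F4/80 to separate myeloid cells first, including CD45-high ones, and then require NKp46 and CD49b. I won't discard everything CD11b+, since mature NK cells would go too.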